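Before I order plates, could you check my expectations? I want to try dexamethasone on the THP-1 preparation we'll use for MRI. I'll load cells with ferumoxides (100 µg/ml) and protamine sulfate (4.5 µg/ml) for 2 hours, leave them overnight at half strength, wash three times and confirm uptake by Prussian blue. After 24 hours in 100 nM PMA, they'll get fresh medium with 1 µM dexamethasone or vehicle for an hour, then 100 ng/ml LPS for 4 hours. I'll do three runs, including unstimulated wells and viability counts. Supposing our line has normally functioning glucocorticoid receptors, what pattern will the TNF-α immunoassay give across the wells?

The expected pattern depends on whether the labelled, differentiated cells retain both their LPS response and its steroid sensitivity. PMA-treated THP-1 cells normally release abundant TNF-α within four hours of 100 ng/ml LPS. Dexamethasone at 1 µM essentially saturates its receptor, and an hour of pretreatment allows it to begin restraining TNF transcription and the signalling that supports message stability and translation.

The iron label could alter that response through oxidative stress or changed inflammatory signalling. However, ferumoxides remain largely within endosomes and lysosomes as coated particles, dissolving slowly, with released iron buffered by ferritin. A modest shift in TNF output is plausible, but changing the pattern would require the label to activate the cells almost fully or nearly silence them. Neither is likely at this conventional loading in washed, viable cells, and the steroid and vehicle wells carry the same label. Unlabelled wells would be needed only to claim that labelling itself has no effect.

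Moving straight from PMA into the experiment could also raise background TNF, since the cells have had no rest. The medium change removes what has already accumulated, however, and secretion over the next five hours should remain well below the LPS response. The unstimulated wells will show that background directly.

TNF-α should therefore be low in unstimulated vehicle wells, equally low or slightly lower with dexamethasone alone, highest with LPS plus vehicle, and clearly reduced with LPS plus dexamethasone while remaining above baseline. As rough estimates, LPS should give hundreds to thousands of pg/ml depending on cell density, and dexamethasone should remove around half, with the exact fraction varying between runs. Viability should be similar across conditions. The plates can be ordered as planned, allowing for dilution of the LPS supernatants into the assay range.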